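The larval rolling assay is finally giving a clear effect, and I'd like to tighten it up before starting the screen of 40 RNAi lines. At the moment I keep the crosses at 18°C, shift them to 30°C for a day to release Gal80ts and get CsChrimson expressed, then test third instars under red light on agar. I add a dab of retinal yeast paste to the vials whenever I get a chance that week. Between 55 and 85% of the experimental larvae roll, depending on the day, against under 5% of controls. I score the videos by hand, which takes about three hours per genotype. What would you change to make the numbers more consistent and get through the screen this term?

Fix the retinal first, since irregular dabs give each larva a different dose and could explain much of that spread. Mix all-trans-retinal into cooled food at 0.5 mM, make it weekly and rear the larvae on it in darkness.

Next, use four to six hour egg collections at similar density, shift at a fixed age and test only feeding third instars, at a fixed interval after removal from 30°C. Keep agar moisture, room temperature and measured light intensity constant. Run three days of controls to confirm that the spread has narrowed.

If Gal80ts also controls your RNAi, 24 hours may give little knockdown. Try 48 to 72 hours with a positive control line, restaging for the faster development.

To speed up scoring, film about ten larvae at once and record only whether each completes a roll within ten seconds, with filenames blinded. FIMTrack or a trained JAABA classifier can give richer measures, but check any automation against your existing hand scores and drop it if setup takes over a week.

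Aim for 40 to 50 larvae per line from several vials, at eight lines a week, comparing each with a same-day, background-matched RNAi control. Choose a light level giving about 70% rolling so that changes show in both directions. That's five weeks, leaving time to confirm hits with independent RNAi lines.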